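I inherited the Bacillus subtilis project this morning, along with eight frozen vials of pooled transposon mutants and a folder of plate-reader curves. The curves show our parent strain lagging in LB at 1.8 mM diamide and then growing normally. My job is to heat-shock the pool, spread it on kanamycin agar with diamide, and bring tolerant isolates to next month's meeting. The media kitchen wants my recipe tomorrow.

My first impulse is to write 1.8 mM on the form, but what do those curves actually show? Diamide is spent when it reacts with thiols, so the lag probably reflects a whole population clearing its well. My plated cells will sit alone, with more diffusing toward them. I have no evidence that one could found a colony at that concentration.

I'll request a small, freshly poured series centred on a tenth of it: 0, 45, 90, 180, 270 and 360 µM. Simply dividing by ten is too much of a gamble, because twofold low can bring weakly tolerant satellites and twofold high can bring bare agar.

Heat shock and kanamycin might add to the sensitivity, so both stay in the pilot, at my final plating density. I want separate colonies with no satellites at 40 hours. Should growth appear only without diamide, I'll shift the series downward, since extra days could select spontaneous mutants.

The big order waits for that answer. Afterwards I'll compare every isolate with the parent in broth, where 1.8 mM belongs.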